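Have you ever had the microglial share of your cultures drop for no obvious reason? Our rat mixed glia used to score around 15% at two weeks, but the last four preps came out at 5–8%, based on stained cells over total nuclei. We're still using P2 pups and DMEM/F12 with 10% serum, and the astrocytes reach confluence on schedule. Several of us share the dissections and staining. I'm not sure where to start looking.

With astrocytes growing on schedule, I'd first check whether the microglia are missing or just being missed, since several people share the staining. Have one person stain a current coverslip alongside a stored one from a good prep, if available, using a fresh reagent aliquot and a second marker such as Iba1 or CD11b. If anyone counts by isolectin IB4, it can miss ramified microglia in mixed rat cultures, so a change of stain or a more ramified culture could lower the score. Look for Iba1-positive cells that the lectin misses. Recount old and new images blind, too, recording microglia and total nuclei per area separately. If fresh staining restores the count, replace the reagent or standardize the protocol. If only total nuclei have risen, check seeding density and meningeal removal, because extra astrocytes or fibroblasts dilute the percentage.

If the loss is real, my best bet is a new serum lot. Microglial yield can vary considerably between lots that all grow astrocytes well. See whether the lot or heat inactivation changed before those four preps, then split your next prep between the current serum and the old lot or one that works for a neighbor. Reserve plenty of whichever wins.

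Handling comes next. By two weeks many microglia sit loosely on top of the astrocytes, so vigorous feeding or washing before fixation removes them. Look for round, bright cells by phase contrast before and after washing, and fix one coverslip by gently adding an equal volume of 8% paraformaldehyde to its medium. Frequent complete feeds also remove the CSF1 that astrocytes supply, so try half changes every three or four days once the cultures are established.

Dissection differences are less likely across four consecutive preps unless the person or enzyme changed. List who did each step and which lots they used, and see whether anything lines up with the drop.

If you need cells meanwhile, grow them another week or add 10 to 20 ng/mL M-CSF. Both usually raise the yield, but M-CSF can alter phenotype, so use it consistently across any cultures you compare.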